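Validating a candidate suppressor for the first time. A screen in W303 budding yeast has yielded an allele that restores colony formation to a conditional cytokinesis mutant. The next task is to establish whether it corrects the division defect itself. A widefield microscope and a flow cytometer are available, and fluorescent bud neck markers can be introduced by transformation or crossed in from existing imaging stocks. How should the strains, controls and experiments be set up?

Compare wild type, mutant, suppressor alone and suppressed mutant, all in W303, using time-lapse imaging and flow together. Backcross first to confirm that suppression segregates as one locus and that the original mutation remains. Use two or three independent segregants per genotype, and ideally rebuild the allele in the unsuppressed parent.

Introduce Myo1-GFP and Shs1-mCherry by transformation, since imaging stocks can bring modifiers such as SSD1 and BUD4. Repeat the spot assay afterwards, because tags can alter the phenotype. Extra adenine reduces autofluorescence in ade2 strains.

Bud4 stabilizes split septin rings, so W303's truncated allele is often repaired for imaging. Repair can weaken rescue by some suppressors, so build all four genotypes with each allele and compare movies, flow and growth within each set.

Shift log-phase cells to the restrictive condition and image every minute or two, separately scoring septin splitting or clearance, constriction time, failure and rebudding in about 50 cells per genotype across three days. Confirm that the mutant fails on the microscope stage.

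For flow, release from alpha factor into the restrictive condition and fix every 20 minutes for three to four hours. Sonicate all samples identically and inspect them, since clumps mimic the 4C peak of failed division. Also count chains in formaldehyde-fixed cells before and after zymolyase, which separates cells joined only by wall.

Rings can constrict without completing division, so true correction should also restore the 1C peak and reduce both chains and 4C cells. If cells divide without normal constriction, suspect a bypass through remedial septum formation and check with calcofluor.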